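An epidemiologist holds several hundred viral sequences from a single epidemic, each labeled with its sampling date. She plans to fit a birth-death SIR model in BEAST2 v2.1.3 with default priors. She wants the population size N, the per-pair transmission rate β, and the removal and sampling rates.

Transmission leaves its mark on a phylogeny's shape and branch lengths.

**How can she use that?** She can run approximate Bayesian computation, simulating trees and favoring parameters whose trees resemble hers under a tree-shape kernel.

**Why add this step?** Her BEAST2 setup tends to overshoot N about fivefold and undershoot β about tenfold. The kernel approach recovers those better, while BEAST2 is better for removal and sampling.

**Does this always hold?** The evidence is slim and inconsistent, so she should test both on comparable simulated alignments with known parameters.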